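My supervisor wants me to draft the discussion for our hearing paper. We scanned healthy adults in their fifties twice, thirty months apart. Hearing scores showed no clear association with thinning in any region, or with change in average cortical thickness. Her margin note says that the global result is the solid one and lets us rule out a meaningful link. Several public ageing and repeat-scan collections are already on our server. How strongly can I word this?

Ruling out a link requires that we measured individual thinning well. Does the global result deserve extra trust? Probably only a little. Pooling regions cuts error, but it cuts genuine between-person variation in slopes by a similar fraction. With just two scans and participants under sixty, all our thickness changes may be unreliable.

I'll put a number on that first, using the longitudinal pipeline throughout. For true slope variance, S, I want similarly aged people scanned at least four times across more than four years, with slopes in percent per year, corrected for nonlinear age, sex and scanner. For error, E, I'll halve the variance of percentage differences from separate-day rescans. Same-session pairs share errors and would flatter us.

Our visits lie 1.25 years either side of their midpoint, so the squared deviations sum to 3.125 and reliability is S/(S + E/3.125). Sources will disagree, so I'll calculate a range across collections.

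Dividing our correlation's confidence limits by the square root of reliability shows approximately which true associations remain plausible. If meaningful ones survive, I'll write that the result is inconclusive.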